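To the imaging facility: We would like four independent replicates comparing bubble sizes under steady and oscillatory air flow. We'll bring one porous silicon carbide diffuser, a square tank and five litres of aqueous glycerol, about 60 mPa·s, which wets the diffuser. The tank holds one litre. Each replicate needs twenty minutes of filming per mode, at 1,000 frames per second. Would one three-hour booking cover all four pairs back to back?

Reply: The timing depends on what each pair inherits from the one before. Repeats on a single piece of equipment are independent only if it returns to its starting state. Otherwise the first treatment leaks into every later control, and averaging more repeats merely firms up a biased answer.

In your schedule, only the first steady film could precede all oscillation. The other three may show unduly small bubbles, leaving you with an underestimate and just one sound comparison.

In viscous liquids that wet it, sintered alumina keeps making steady bubbles about 25–45% smaller once it has been oscillated, probably because backflow lines the pores with liquid. Recovery may take half an hour, or may require drying. We can't say that silicon carbide does likewise, but would schedule as though it might.

Please book four separate sessions. Arrive for each with the tank and diffuser cleaned and dried, use a fresh fill, and tune the oscillator while disconnected. Film the whole stabilized steady block first, confirming in later sessions that the original baseline has returned, and then film oscillation at the same mean flow. Add an hour to the first booking to watch steady flow afterwards. That should reveal any carryover, and must be analysed apart from your baselines.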